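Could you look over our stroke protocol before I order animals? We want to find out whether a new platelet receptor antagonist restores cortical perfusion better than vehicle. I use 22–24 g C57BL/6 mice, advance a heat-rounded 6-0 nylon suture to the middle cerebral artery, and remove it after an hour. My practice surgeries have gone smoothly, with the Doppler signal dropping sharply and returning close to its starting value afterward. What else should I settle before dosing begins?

Your untreated mice already regain nearly all their flow. An uncoated suture obstructs the artery mostly by filling it, so removal does the job you hope to credit to the antagonist. With only some 15 percentage points left to recover, even a good compound could appear useless.

I would coat the suture with collagen, which activates platelets and is meant to leave thrombosis behind. Recovery may then stop at around a third of baseline.

1. Cut the 6-0 nylon into pieces of about 20 mm. Heat-blunt, mark and disinfect them first, because heat and solvents can harm the coating.
2. Dip the insertion ends repeatedly in a 1 mg/ml suspension of fibrillar collagen sold for aggregometry, and let them air-dry. Do not substitute gelatin or soluble culture collagen.
3. Aim for about 5 µg per suture. No dip count or coated length is established, so weigh a batch on a microbalance before and after, and divide the dry gain by the number of pieces. Twenty should gain about 100 µg. Then hold the procedure constant.
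4. Measure the tips again, store them dry, and avoid heparin.
5. Pilot coated and uncoated sutures of equal diameter in mice given vehicle. Calculate flow as 100 × signal / preocclusion baseline, require a drop below 20%, withdraw at 60 minutes, and record for 60 more.
6. Look for a lasting deficit with coating. If flow still rebounds, check the collagen's activity and load. If too many mice die, reduce the load.
7. Size the drug study from the pilot's variance. Exclude perforations and failed occlusions, but never low reflow by itself. Confirm any benefit with neurological scores and swelling-corrected infarct volumes at 48 hours.

Please keep the pilot, because support for the coating is preliminary, and the presumed brain thrombi have not been shown directly.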